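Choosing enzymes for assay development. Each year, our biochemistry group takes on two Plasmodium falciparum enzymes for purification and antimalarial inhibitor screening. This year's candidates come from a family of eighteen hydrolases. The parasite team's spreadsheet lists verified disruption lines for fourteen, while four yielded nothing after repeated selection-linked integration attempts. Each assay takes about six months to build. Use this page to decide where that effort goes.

Most people would shortlist the four undisrupted genes, but technical failure alone could explain about three. That assumes one failure per six dispensable genes, a loose estimate worth checking against our known dispensable targets.

1. Mark all four undetermined, because construct and locus problems persist through repeats.
2. Drop any with verified, viable knockouts elsewhere, since parasites grow without them.
3. Test the remainder by PCR-confirmed DiCre excision, against mock treatment for about four cycles, to observe gene loss directly.
4. Commission assays only where proliferation stops, or you risk spending months on an unnecessary enzyme.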